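An empty plasmid is meant to show what injecting DNA does to a mouse tumour without any therapeutic gene. I've been reading that it can slow growth even after passing an endotoxin test, and that detergent extraction mostly ends this, probably by removing a contaminant. What I take from it is that a certificate can miss the very property that drives a result.

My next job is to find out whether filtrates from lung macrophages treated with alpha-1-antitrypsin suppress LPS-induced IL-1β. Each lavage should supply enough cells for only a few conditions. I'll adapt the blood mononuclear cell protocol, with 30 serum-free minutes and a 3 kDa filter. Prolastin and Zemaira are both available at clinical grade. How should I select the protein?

I have two differently made products under one reassuring description, so they could differ in anything it doesn't cover. "Clinical grade" is my "endotoxin-free". Picking blindly, I might use up scarce cells and record the product's inactivity as the macrophages'.

Unlike the plasmid, this probably involves nothing I could wash out. In blood cells, suppression goes with free thiol at the protein's Cys232, high in Zemaira after its reducing purification and low in Prolastin, which is essentially inactive. The order reverses for ATP-triggered release, so I can't assume that it holds in macrophages either. I'll buffer-exchange both, measure thiols per molecule, and pilot the thiol-rich lot against the thiol-poor one within each donor, with an untreated-cell filtrate as baseline. My effect size will come from that.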